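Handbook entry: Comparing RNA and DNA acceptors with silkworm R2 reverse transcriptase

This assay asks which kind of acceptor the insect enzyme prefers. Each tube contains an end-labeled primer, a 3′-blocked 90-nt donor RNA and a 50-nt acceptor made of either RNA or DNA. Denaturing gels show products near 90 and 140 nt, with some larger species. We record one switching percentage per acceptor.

The usual calculation counts every long product as an acceptor switch, but even a 140-nt cDNA may contain no acceptor. A reverse transcriptase can jump onto or into another blocked donor, and free primer can initiate at template ends. The evidence comes from one group II intron enzyme, so check whether R2 behaves likewise.

1. Include no-acceptor and primer-plus-acceptor lanes, because these expose side products. Look especially near 140 nt.
2. Quantify completed, unswitched cDNA (U), including non-templated additions, and each longer region (I). End labeling makes length correction unnecessary.
3. Excise and sequence each region. Avoid acceptor-specific amplification, which would hide molecules lacking acceptor.
4. Score the fraction of all reads having a properly primed, complete donor copy (c), and the fraction having that copy followed by acceptor (a). Only the latter earn credit.
5. Calculate 100 × Σ(I × a) / [U + Σ(I × c)] separately for RNA and DNA, since their bands may differ in composition. Treat this unvalidated weighting as an estimate.
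6. If controls and reads both show negligible side products, use intensities alone under those conditions.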